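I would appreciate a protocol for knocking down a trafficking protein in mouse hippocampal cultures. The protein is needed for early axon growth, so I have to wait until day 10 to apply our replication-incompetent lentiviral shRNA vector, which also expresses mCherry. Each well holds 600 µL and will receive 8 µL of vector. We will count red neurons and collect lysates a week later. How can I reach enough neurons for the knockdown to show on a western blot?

Put freshly dissolved hyaluronidase in with the vector, at a final 30 U/mL, and leave both on for at least 48 hours. By day 10, neurons are surrounded by a hyaluronan-rich mesh whose openings can be narrower than a lentiviral particle. Vector alone therefore misses cells that it could otherwise transduce, and their normal protein levels will dilute your knockdown. Polybrene is a poor remedy because it harms neurons.

1. That morning, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. The mass in milligrams is the units required divided by the lot's activity in U/mg. For example, 10 mL needs 900 U, or 1.2 mg of a 750 U/mg powder.
2. Leave 392 µL of conditioned medium in each well.
3. Add 200 µL of warm enzyme stock, then your 8 µL of vector, and rock gently. You need neither a preincubation nor a wash.
4. Wait two full days or more before returning to feeding, replacing one-third of the medium twice a week.
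5. Stain spare wells with propidium iodide and Hoechst three and seven days after treatment.
6. On culture day 17, score the percentage of NeuN-positive cells that express mCherry, and harvest parallel wells for blotting.

Expect a useful gain, perhaps ten to twenty percentage points, without noticeable extra death. The evidence is limited and comes from rat cortex, so compare 0, 10 and 30 U/mL in your own sister wells first. Do not go higher, since 100 U/mL can injure young cultures and 300 U/mL kills most cells.

Give the control shRNA wells exactly the same treatment. Hyaluronan affects neurites and synapses, so also compare your trafficking readout with and without enzyme, and reduce or omit it if the readout shifts. Skip digestion if your question depends on intact perineuronal nets.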